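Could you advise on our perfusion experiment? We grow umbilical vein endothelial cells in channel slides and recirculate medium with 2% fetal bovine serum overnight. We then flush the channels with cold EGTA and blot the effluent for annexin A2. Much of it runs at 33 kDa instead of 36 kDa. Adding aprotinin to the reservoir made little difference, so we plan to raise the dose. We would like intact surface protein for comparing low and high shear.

The serum in your reservoir is what catches my eye. Even at 2%, it can carry chymotrypsin-like activity that trims annexin A2 to nearly the size plasmin does. More aprotinin is unlikely to help if that activity makes most of your fragment, and suppressing it alone would leave plasmin free to cut.

Set up four separate circuits: no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both. Add the inhibitors when perfusion begins, preparing chymostatin fresh because it decays in water. To follow only newly exposed protein, strip the channels beforehand with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, and check that the cells stay attached.

Probe the final effluent with a C-terminal antibody beside lysate from stripped cells. Single inhibitors may merely sharpen or move the fragment, whereas the pair should leave almost everything at 36 kDa. Support for this is limited to qualitative blots, so confirm it at both shear rates. Blot the reservoir medium too, since plasmin inhibition can increase annexin A2 release.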